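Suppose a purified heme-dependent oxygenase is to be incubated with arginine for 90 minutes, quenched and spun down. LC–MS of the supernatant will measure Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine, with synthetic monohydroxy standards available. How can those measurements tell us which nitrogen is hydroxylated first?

A peak records the amount present at the quench plus any change before injection. That second term matters: within a week at room temperature, these supernatants lose all their dihydroxyarginine while the summed monohydroxy signal increases. Peak size alone therefore cannot establish what the enzyme made.

To isolate the change, inject sealed, protein-free aliquots immediately, after 90 minutes and after a week at room temperature. Distinguish the coeluting isomers by MS/MS fragments matched to the standards. For each compound, define R(t) as its area divided by the area of an internal standard.

An isomer's gain over one assay duration without enzyme is R(90 min) − R(0). Relative to its fresh level, that is:

f = [R(90 min) − R(0)] / R(0).

This is a rough comparison, since conditions differ before and after quenching. The week's gain cannot substitute, as it covers far more time than the reaction had.

If f approaches or exceeds one while dihydroxyarginine falls, withhold that isomer from the enzymatic scheme. If f is small, look for its direct formation in promptly injected early time points, and assign the order from those.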